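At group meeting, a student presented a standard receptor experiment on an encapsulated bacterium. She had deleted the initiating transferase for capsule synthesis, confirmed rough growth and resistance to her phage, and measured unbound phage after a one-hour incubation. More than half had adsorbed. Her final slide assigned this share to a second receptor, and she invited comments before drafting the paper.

That share could depend heavily on which gene she chose. Losing even the initiating transferase can leave high-molecular-weight polysaccharide behind, and equally rough mutants can range from negligible to majority binding. Before naming a second receptor, she should stain size-separated extracts with alcian blue, using equal cell numbers of the wild type and two or more distinct capsule mutants. She should then compare the mutants' adsorption at ten minutes and one hour. Uptake without detectable polymer would strengthen her proposal. Evidence for retention is uneven, so she needs to look in her own strains.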